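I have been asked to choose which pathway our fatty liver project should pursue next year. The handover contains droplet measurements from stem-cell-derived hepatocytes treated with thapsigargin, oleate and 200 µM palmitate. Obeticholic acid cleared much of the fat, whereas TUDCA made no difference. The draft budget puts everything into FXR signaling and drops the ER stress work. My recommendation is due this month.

That 200 µM palmitate worries me, because such loading can erase TUDCA rescue while an FXR agonist still works. Before dropping anything, I need 0, 50, 100 and 200 µM palmitate in 25 µM oleate, crossing each with thapsigargin and TUDCA, separately and together. Matched wells containing only fatty acids will show how much lipid thapsigargin adds. I will judge TUDCA by how much of that addition it removes at 0 and 50 µM, provided the addition is clear. Rescue there would keep ER stress in the budget.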